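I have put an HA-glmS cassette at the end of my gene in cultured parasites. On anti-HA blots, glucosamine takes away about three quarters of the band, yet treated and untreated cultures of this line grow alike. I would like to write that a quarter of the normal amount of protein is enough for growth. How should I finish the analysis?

First find out what normal is. Inserting the cassette can itself shift expression, and if it quadrupled yours, treated parasites would still have wild-type levels. Anti-HA cannot reveal this, because the parent has no tag.

Grow the parent and edited line with and without glucosamine, and measure stage-matched samples by native-protein antibody or targeted mass spectrometry. Multiply the untreated edited-to-parent ratio by the fraction remaining after treatment to get the fraction of normal. Compare growth across all four cultures too. Until then, claim only a reduction relative to the untreated edited line.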